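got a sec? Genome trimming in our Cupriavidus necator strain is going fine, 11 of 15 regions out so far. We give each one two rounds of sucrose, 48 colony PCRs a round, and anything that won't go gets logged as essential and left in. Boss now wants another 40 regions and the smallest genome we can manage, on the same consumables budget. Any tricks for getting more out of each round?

The biggest gain is probably to stop logging failures as essential. Slow-growing deletions lose out to revertants, and one essential gene can protect a whole dispensable region. Call them unresolved, check them against published transposon data and for antitoxins, then split them and delete around the suspects.

To pay for that, screen 8 to 12 colonies first and stop at a confirmed hit. If there's none, test pools of eight with a deletion junction PCR, including small, late colonies. Patch for vector marker loss first, so sacB escapers cost you no PCRs.

For stubborn regions, replace the second identical round with an excisable marker that selects for the deletion. Merge neighbouring targets where nothing needed lies between them, do the largest first, and freeze and check growth at each step.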